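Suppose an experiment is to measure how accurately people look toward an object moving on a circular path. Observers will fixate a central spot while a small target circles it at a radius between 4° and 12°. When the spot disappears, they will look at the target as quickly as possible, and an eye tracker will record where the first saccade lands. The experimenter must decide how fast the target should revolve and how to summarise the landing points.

Each landing point comes from a saccade with an amplitude and a direction, and target motion affects both. Saccades land inside the orbit, increasingly so as speed rises. On a 12° radius, expect to lose about a quarter of the amplitude at 0.5 revolutions per second (rev/s) and nearly half at 2 rev/s. It is tempting to allow anything below the attentional tracking limit of about 2 rev/s, but that figure comes from other tasks, and undershoot begins far below it. Nor should the landings be assumed to show perceived position.

Undershoot appears to follow linear speed, so the best bet is a ceiling near 20°/s of visual angle.

1. Choose the lowest gain you can tolerate, g, where gain is amplitude divided by radius. The first ceiling to try is v = −100 ln[(g − 0.39)/0.56]. A gain of 0.85 allows about 20°/s.

2. Convert this to a rate for each radius R with f = v/(2πR). At 4°, 8° and 12°, that gives about 0.8, 0.4 and 0.26 rev/s.

3. Intermix stationary trials as each observer's baseline for gain and peak velocity. Blank the target at saccade onset to limit adaptation. Keep short saccades, because discarding them hides the undershoot.

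4. Pilot speeds around the ceiling at the smallest and largest radii, matched once for linear speed and once for revolution rate, since rate plus radius explains undershoot nearly as well. Keep one ceiling if gain is acceptable and agrees at matched linear speed. Otherwise, set one per radius.

5. Analyse direction separately, because the ceiling protects only amplitude. At 12° and up to 0.5 rev/s, expect saccades to point where the target was about 80 ms before saccade onset. Scatter at that radius is roughly √[6.5² + (360f × 0.087)²] degrees of polar angle. Slow down if either is excessive.

Start at 20°/s, and fix the final speed once gain has been confirmed against the stationary trials.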